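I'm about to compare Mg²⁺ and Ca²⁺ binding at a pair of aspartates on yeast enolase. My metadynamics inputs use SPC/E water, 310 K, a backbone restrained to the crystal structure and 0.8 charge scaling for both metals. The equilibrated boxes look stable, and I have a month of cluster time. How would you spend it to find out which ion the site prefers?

Spend the first part on acetate. Your common factor can shortchange Ca²⁺ while describing Mg²⁺ adequately, manufacturing a magnesium preference near 3 kJ/mol at one carboxylate. You can't simply subtract twice that for two aspartates, because the bias may not add.

1. Pair acetate with Mg²⁺ at 0.80 and with Ca²⁺ at 0.85, scaling both partners in neutral boxes. Bias the ion–carboxyl carbon distance and water coordination.

2. Convert the reweighted populations to standard binding free energies, including volume and activity corrections. Test cutoffs around 0.4 nm.

3. Retune either factor if it misses experiment, which spans about −7 to −3.5 kJ/mol for Mg²⁺ and −7 to −2.5 for Ca²⁺.

4. Carry those factors into enolase, biasing the distances to both carboxyl carbons along with hydration. Repeat with a second backbone conformation, since magnesium can be sensitive to site width.

Present the enolase and acetate selectivities together, and require a clear margin between them. The 0.85 value comes only from fitting acetate, so a narrow margin needs experimental confirmation.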